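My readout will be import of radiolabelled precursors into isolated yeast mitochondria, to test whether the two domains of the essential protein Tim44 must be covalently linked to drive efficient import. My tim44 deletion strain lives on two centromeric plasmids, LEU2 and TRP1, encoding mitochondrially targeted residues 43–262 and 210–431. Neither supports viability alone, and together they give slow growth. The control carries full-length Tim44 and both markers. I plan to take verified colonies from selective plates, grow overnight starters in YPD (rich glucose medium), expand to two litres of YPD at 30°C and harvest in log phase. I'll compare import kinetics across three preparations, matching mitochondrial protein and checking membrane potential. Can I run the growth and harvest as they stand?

The first thing that could happen in YPD is plasmid loss. However, a cell that loses either fragment cannot keep growing, so viability maintains both plasmids. The control can shed a marker harmlessly in rich medium, but must keep Tim44. Glucose will repress mitochondrial development and reduce your yield, but it still gives import-competent mitochondria, and you are matching protein and checking potential.

That leaves the question of whether the two plasmids still encode separate fragments at harvest. Both contain residues 210–262, so unless you have recoded one, they share about 160 base pairs of identical sequence. That is ample for homologous recombination in yeast, and an exchange there would join the targeted N-terminal portion to the C-terminal portion in frame, restoring full-length Tim44.

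The event would be rare, but your split strain grows slowly, so a recombinant should have a large advantage. Going from one founding cell to two litres takes roughly 35 doublings. If a recombinant grew twice as fast, for example, it would gain a thousandfold on its neighbours for every ten of their doublings. Verifying the colony cannot exclude that later takeover. Nor would selective medium, since a cell can rebuild the gene and keep both markers.

Those cells would give you mitochondria with good membrane potential and efficient import, and you would conclude that linkage is dispensable from a sample containing linked protein. All three preparations could be affected, as each faces the same selection.

So I would not run it as it stands. Recode the overlap in one plasmid with synonymous changes that break up the DNA identity, rebuild the strain, and then use your YPD growth and harvest as planned. Immunoblot each final mitochondrial preparation with antibodies that detect both fragments, alongside a dilution series of the control, and use only those with no detectable full-length Tim44.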